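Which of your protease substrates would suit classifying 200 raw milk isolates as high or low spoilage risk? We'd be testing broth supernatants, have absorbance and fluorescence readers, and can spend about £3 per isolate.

I don't have a product range of my own, but I'd choose azocasein, which the major suppliers sell. It measures casein breakdown, which is what matters in milk, needs only your absorbance reader, and should come well under £3 per isolate even with replicates.

As a starting point, mix 100 µL of supernatant with 100 µL of 1 to 2% azocasein in 50 mM Tris at pH 7.5 with 2 mM calcium chloride. Incubate for 1 to 2 hours at 37°C, stop with 400 µL of 10% trichloroacetic acid and spin. Mix 100 µL of the clear liquid with 100 µL of 1 M sodium hydroxide and read at 440 nm. Include sterile medium, time zero blanks and a known proteolytic Pseudomonas in every run, and dilute anything beyond the linear range. Avoid EDTA, which inhibits AprX, the main Pseudomonas spoilage protease.

Growth conditions will affect the ranking at least as much as the substrate. Some isolates make little protease in plain broth or when grown warm, so add 1 to 2% skim milk and grow duplicate cultures to stationary phase, typically 48 hours at 20 to 25°C. About a week at 7°C better reflects chilled storage. If the concern is UHT or pasteurised products, also test an aliquot heated to approximate your process, since the surviving activity is what counts.

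FITC-casein is better if you need to detect weak activity, such as that left after heating. Quenched BODIPY casein saves the precipitation and spin, so it's worth pricing if labour is your constraint. Skim milk agar makes a cheap preliminary screen, but is too crude for the final classification.

There is no universal cutoff for high risk, so pilot about 20 isolates spanning the activity range. Add their filtered supernatants to UHT milk, follow proteolysis or gelation at the intended storage temperature, and set your threshold from those results. Label the outcome as proteolytic spoilage potential, since low scorers can still spoil milk through lipase.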